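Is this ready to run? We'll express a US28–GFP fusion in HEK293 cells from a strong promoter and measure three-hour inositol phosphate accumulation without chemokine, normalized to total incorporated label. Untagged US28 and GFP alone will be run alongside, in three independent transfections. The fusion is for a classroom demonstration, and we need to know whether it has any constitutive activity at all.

**Best answer**

The usual objection is that transfection or GFP might itself raise the counts, but your GFP-only wells cover that.

What catches my eye is a generously driven, downstream test of function. Such tests can give nearly full marks to a fraction of normal activity, much as yeast can grow on a barely detectable amount of correctly spliced product. US28 keeps about half its signal after losing 90% of its protein, probably through downstream saturation, so a considerably weakened fusion might look quite good.

That misleads only if you ask how much activity remains. You are asking whether there is any, and spare capacity cannot make a dead receptor signal. Run the plan as written, at your one expression level. If the fusion reproducibly exceeds GFP alone, report that it is constitutively active and use it for the class.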